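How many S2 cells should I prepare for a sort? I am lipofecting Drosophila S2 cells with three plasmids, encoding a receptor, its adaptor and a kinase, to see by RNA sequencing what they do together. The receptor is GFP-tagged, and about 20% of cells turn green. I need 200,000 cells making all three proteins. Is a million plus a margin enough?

Best answer: You cannot tell from GFP, because green cells may lack the adaptor or kinase. Even with thousands of plasmid copies per cell, only around half of expressing cells may show all three, and extra DNA is unlikely to fix it. Give the other two plasmids their own colors. Compensate with single transfections, set each gate using a mix that omits that plasmid, and collect live singlets passing all three. My rough figure comes from one human line, so run an S2 pilot and divide 200,000 by its triple-positive fraction, then allow for sorting losses.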